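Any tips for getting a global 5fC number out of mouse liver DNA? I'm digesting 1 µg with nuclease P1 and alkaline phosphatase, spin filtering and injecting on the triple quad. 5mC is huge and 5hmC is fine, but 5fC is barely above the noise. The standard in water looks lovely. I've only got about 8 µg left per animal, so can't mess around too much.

I'd derivatise with Girard's reagent T, which adds a permanent charge and greatly improves sensitivity. Liver 5fC is only a few per million cytosines or less, so a weak signal is expected. Optimise on standard and commercial DNA, then use 2 µg per animal, adding isotope-labelled 5-formyl-dC before digestion.

First, spike standard into leftover digest and compare it with water. A reduced response means ion suppression, so use volatile buffers, divert salts to waste and separate 5fC from the major nucleosides. That may suffice. A normal response points to low abundance, though check filter losses by spiking before filtration too.

If derivatisation falls short, enrich by offline HPLC. Include deferoxamine and BHT during digestion, since even slight 5mC or 5hmC oxidation inflates your number.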